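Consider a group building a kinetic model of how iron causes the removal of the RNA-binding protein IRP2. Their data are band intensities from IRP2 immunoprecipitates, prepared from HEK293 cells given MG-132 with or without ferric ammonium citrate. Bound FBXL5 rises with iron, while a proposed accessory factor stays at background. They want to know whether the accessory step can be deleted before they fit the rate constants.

Let B be the precipitated bait signal and f the fraction of bait carrying a given partner. That partner's band is approximately P = kBf + b, where k covers recovery and detection and b is background. Hence R = (P − b)/B = kf.

Adding a proteasome inhibitor assumes that it changes only B. However, it acts on living cells and may also change f, upward for one partner and downward for another. Large B and strong FBXL5 binding therefore place no constraint on the accessory factor's drug-free f.

The model needs D = R(iron) − R(vehicle) without inhibitor. If MG-132 suppresses recruitment, D shrinks although both samples received it, and no normalization recovers the loss.

It follows that B must be maintained by harvesting early and using more cells. Choose the time from a drug-free series blotted for bait and partners, then measure D with and without MG-132 in parallel. Evidence for such suppression is limited and concerns another bait, so this comparison must decide. Keep the accessory step as unresolved until then.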